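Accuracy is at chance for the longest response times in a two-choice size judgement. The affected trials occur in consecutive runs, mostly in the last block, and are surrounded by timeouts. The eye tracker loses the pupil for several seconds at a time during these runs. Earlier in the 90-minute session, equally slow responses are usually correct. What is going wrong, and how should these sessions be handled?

Your participants are most likely dozing off. Runs of timeouts and guesses late in a long session, with the pupil lost for seconds, are typical of microsleeps. The accurate slow responses earlier argue against difficulty as the cause.

Check the eye video if you have it. Drooping lids and a shrinking pupil before each gap indicate drowsiness, whereas abrupt loss after a gaze or head shift suggests looking away. Either way, I'd handle the data like this:

1. Flag episodes without using accuracy. A reasonable starting rule is pupil loss over 1 s during a trial, or two timeouts within five trials.
2. Remove each whole run plus a couple of trials on either side. Avoid an RT cutoff, which would discard valid slow decisions too.
3. If more than about a quarter of a block is flagged, drop it. Keep earlier blocks, excluding a participant only if too few trials remain per condition.
4. Apply the rule to everyone, check that losses are similar across conditions, and report results with and without exclusions. Slow-trial accuracy should recover to near its earlier level. If it doesn't, cut each session at its first episode.

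For future participants, use two 45-minute sessions with breaks every 10 minutes, and have the task pause after two consecutive timeouts.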